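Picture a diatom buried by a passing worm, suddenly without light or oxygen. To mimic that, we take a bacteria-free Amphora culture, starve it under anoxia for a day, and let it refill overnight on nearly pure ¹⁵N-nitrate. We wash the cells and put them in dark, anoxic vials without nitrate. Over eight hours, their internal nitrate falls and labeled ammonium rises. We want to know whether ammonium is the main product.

Measure the labeled fraction inside the cells at the moment the incubation begins. Harvest three or more washed samples, break them open by freezing and thawing, correct for the water clinging to them, and divide their ¹⁵N-nitrate by their total nitrate. Call that f.

Why can't you read it off the bottle? Because some diatoms need more than two days to empty their reserves, and washing cleans only the outside. Your tracer may have joined an equally large pool of old nitrate. We have too little evidence to predict the mixture for your strain, so measure every batch.

Now suppose f is one half. The cells consume 100 nanomoles of nitrate, and you find 42 nanomoles of excess ¹⁵N-ammonium. You might start hunting for the other 58. But only 50 labeled nanomoles were consumed! Divide labeled product by the quantity f times nitrate consumed, and the yield is 84%.

This works as long as f stays constant, so check that no outside nitrate enters the cells. Correct nitrite and gas likewise, add everything up, and only then ask whether anything is missing.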